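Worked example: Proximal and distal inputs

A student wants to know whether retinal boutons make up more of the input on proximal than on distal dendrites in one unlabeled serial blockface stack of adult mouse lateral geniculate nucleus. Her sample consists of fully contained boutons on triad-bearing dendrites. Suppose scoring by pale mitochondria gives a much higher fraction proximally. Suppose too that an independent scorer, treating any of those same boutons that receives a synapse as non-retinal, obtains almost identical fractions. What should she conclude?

Fractions like these come from a person viewing each terminal and judging whether its mitochondria are lighter than those nearby. Retinal boutons are classically pale, so the pale share stands in for the retinal share. In unlabeled blockface images of the adult mouse geniculate, however, some dendritic terminals of interneurons are also pale, and their volumes overlap those of retinal boutons. They give themselves away by receiving synapses as well as making them. A conclusion is at risk when enough of them enter the pale count to change the answer. Because laboratories differ in what they find, each investigator should check this in the material at hand.

Here the second scorer's figures supply that check. They cover the same boutons, none of which is cut off by the stack's edge, and reclassifying those with incoming synapses barely moves the fractions. The change is far too small to affect the contrast, so there is no call to trace parent processes. The student should keep her result and report that putatively retinal boutons form a larger share of proximal input in this stack.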